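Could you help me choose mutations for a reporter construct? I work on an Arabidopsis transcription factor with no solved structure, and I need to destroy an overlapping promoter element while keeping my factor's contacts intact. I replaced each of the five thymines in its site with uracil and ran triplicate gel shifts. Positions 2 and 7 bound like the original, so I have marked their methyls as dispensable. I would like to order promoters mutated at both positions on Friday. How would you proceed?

Each Kd arises from whatever complex forms, so a protein that loses a methyl contact may rearrange and recover the energy. Delay the order. At each position, measure T:A, U:A, C:G and 5-methyl-C:G duplexes in replicate. Footprint the thymine, uracil and methylcytosine versions with DNase I, free and saturated, comparing free lanes first. If methylating cytosine restores binding with a normal footprint, keep that thymine. A uracil pattern that changes only with protein means you measured a different complex. Nobody knows how common this is, so check both positions before choosing mutations.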